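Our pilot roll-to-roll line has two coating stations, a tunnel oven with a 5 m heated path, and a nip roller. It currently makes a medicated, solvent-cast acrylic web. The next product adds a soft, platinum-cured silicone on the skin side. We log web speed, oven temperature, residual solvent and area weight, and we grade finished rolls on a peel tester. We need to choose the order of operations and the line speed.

A peel test separates a stack at its weakest plane. Clean removal therefore requires the silicone to hold the acrylic more firmly than the test surface.

Gel cured on its own web meets both surfaces as a gently adhering solid, so nipping it on gives it little reason to favor the acrylic. Liquid can wet and anchor before crosslinking. That likely mechanism fixes the order: dry the acrylic, coat liquid silicone onto it, cure, and apply the liner last.

Curing now happens against a layer that can hinder it. The web must therefore be uniform, with under 1% solvent, and the coat should be 15–20 mg/cm², since 10 is marginal. Verify this as coated minus uncoated disc mass, divided by area. Use the 1:1 mix within about 30 minutes at 25 °C.

Speed equals heated length divided by cure time, so 10 minutes at 100 °C requires 0.5 m/min.

Evidence across material pairs is thin. Run a short length, peel it for residue, and assay drug content and release first.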